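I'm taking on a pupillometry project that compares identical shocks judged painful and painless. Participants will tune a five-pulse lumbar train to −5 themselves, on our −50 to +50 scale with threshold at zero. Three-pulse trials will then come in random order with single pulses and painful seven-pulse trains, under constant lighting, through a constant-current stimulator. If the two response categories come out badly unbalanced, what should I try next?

The usual suspect would be changing skin resistance, but a constant-current stimulator compensates for that within its operating range. What does change between tuning and recording is the participant's position, from operator to recipient. An event probably hurts less when it is one's own doing and comes as expected. Exposure to stronger pain between measurements may also heighten the response, and these possibilities haven't been disentangled.

Since we tune under the gentler conditions and record under the harsher ones, I expect the painless category to be the scarce one. I might easily blame careless participants and exclude people who had followed the instructions perfectly. I might also wait for habituation, and waste more sessions.

The thing to remember is that a self-chosen threshold can become painful enough at test to swamp our five-point margin and our two missing pulses together. In similar conditioning procedures only about a quarter of these trains feel painless, although that figure rests on little evidence. Asking people to tune again leaves the bias intact, and they may select more current while reporting more pain.

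My next move will be to check that the excess really is on the painful side, then shorten the middle train to two pulses. The alternative is a target of −10, after which I'd confirm that the long train still hurts and lengthen it if necessary. Neither has been tried, so I'll pilot within the full random sequence and accept a setting only when about half the ratings exceed zero.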